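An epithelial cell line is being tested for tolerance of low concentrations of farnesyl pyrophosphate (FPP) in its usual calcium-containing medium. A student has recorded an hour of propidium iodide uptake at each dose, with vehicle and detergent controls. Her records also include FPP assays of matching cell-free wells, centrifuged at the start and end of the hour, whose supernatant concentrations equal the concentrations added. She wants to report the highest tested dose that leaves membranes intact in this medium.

A hasty result would overstate the tolerated concentration if part of the FPP had fallen out of solution. Whether that applies follows from how the signal is produced.

Dye enters cells whose membranes have failed, and that failure depends on the lipid available to them. By mass balance, C(available) = C(added) − C(precipitated). Calcium is required for FPP killing but can make the last term substantial. When that happens and the aim is to conserve lipid, one exposes cells in calcium-free saline for 10 minutes before bringing CaCl₂ to 2 mM.

Here the supernatants contain the full dose at both ends of the hour. The precipitated term is therefore negligible, and C(available) = C(added). Postponing calcium would recover nothing and would change the medium she wants to assess.

She should analyze the plate in the ordinary way. At each dose, fractional uptake is (sample − vehicle)/(detergent − vehicle). She can plot this against added FPP and report the highest dose that stays within vehicle variation, specifying the medium and the one-hour exposure.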